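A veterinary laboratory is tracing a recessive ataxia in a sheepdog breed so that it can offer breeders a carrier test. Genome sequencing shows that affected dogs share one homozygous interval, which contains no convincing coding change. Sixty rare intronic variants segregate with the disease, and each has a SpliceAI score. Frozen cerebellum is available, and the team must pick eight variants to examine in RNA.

Set aside assays for variants chosen by their position relative to branchpoints, alongside the top SpliceAI hits.

**Why not simply accept lower scores?**

A change that disables a branchpoint can score zero, so even a generous threshold can discard it. Conservation is also an unreliable guide, because functional branchpoints may differ between species.

**How should the team find these candidates?**

It should intersect all sixty variants with mapped branchpoints. BPHunter's maps are human, so without a canine map the team can search for the branchpoint consensus 15–40 nucleotides upstream of acceptors. It should keep substitutions and deletions touching the branchpoint or the two preceding bases in the transcript, ranking whole-motif losses and branchpoint or −2 changes highest. Variants creating an acceptor dinucleotide between branchpoint and natural acceptor get their own slots. Neither group is reordered by SpliceAI.

**How far can the shortlist be trusted?**

The approach was developed for humans, and the consensus search is unvalidated, so the team should first check that it recovers published examples. Many candidates will show neither exon skipping nor intron retention.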